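A drug modeler would naturally assume that the best receptor model holds its ligand just as the crystal structure does. I've been reading that enforcing this can discard the model best at recognizing active compounds, possibly because an unusual pose leaves a more suitable pocket. What strikes me is that selecting for the expected appearance conceals its own exceptions.

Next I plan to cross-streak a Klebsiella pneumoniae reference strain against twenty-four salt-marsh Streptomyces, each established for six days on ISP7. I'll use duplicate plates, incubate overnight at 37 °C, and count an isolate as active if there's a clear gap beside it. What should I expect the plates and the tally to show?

I too am making a familiar appearance compulsory, so any exceptions will land among my negatives. The adjacent gap is my crystal pose. My overlooked model would be a producer that lets Klebsiella grow nearby while suppressing it farther out. The analogy couldn't tell me that this happens, but it has been observed on ISP7, without explanation. I can't predict how often. I should expect ordinary gaps, unaffected streaks and perhaps some distant zones, which would make my tally too low.

I'll therefore stop treating a zero gap as proof of inactivity. I'll lay down full-length, even streaks with a swab at 0.5 McFarland, and add producer-free ISP7 plates of equal age. Once those show uniform growth, I'll record the limits of every sparse or empty stretch on the test plates. Distant zones get repeated with fresh inoculum, and an isolate enters the inactive column only if its entire streak matches the control.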